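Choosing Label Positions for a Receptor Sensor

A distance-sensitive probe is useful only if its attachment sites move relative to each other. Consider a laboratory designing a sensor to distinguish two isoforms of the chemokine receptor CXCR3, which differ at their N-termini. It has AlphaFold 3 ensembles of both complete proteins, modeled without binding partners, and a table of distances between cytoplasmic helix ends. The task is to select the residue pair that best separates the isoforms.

Before selecting sites, regenerate the ensembles from sequences lacking the disordered C-terminal tail. AlphaFold 3 may seat this tail where G protein or arrestin belongs, biasing the surrounding helices. A sensor designed from such models could target a movement created by the prediction. Neither low confidence nor later deletion of the tail protects against this.

Inspect the original models for insertion, then give both isoforms an identical endpoint shortly after helix 8, retaining their distinct N-termini. Accept the boundary if helix 8 folds and a neighboring cut gives comparable geometry. Produce about 100 models per isoform from 20 seeds. Assess opening through the generic 3.50 to 6.36 and 5.58 to 8.47 Cα distances, with experimental active and inactive structures as landmarks. The bias has no established magnitude, so measure it against the original ensembles.

Choose accessible label sites whose separation differs between the truncated ensembles. If none does, the models offer no basis for a choice. Any selected pair remains provisional until tested, because prediction frequencies are not solution populations.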